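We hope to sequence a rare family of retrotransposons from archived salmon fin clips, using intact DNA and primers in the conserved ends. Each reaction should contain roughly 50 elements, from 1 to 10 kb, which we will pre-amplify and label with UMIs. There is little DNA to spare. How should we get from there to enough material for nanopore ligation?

You need very many doublings of things that copy at unequal speeds. On paper, the faster always overwhelms the slower, but that result comes from holding guessed speeds fixed throughout, and it may not survive breaking the process into fresh starts.

Applied to your elements, the arithmetic would probably exaggerate the loss of 10 kb copies and push you into wasting DNA on size selection.

Try four PCR rounds of ten cycles on the undivided pool, with LongAmp Taq and ten-minute extensions at 65°C. Clean with 1.0× beads between rounds, and seed fresh mix with 10 µl of a 30 µl eluate. On human proviruses this gives library quantities spanning 0.7–10 kb, probably because reagents are replaced and primer artifacts washed away. Salmon is untested, so pilot one sample against a small limiting-dilution set. Separate by size only if the pool lacks long elements that dilution finds.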